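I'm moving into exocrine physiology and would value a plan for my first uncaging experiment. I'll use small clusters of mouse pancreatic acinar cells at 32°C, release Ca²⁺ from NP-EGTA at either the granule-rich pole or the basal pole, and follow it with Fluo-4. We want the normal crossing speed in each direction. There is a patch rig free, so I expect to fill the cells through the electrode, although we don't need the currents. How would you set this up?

Filling through the electrode is the usual route, but it exchanges solutes with the cytosol, and buffers alter the spread you want to measure. In outer hair cells of young rodents, whole-cell loading makes apex-to-base spread about three times slower than in intact, AM-loaded cells. That factor belongs to hair cells at room temperature, so for your acini treat loading as a possible influence and don't apply a numerical correction.

As you need no currents, avoiding the pipette costs little.

1. Load the clusters with NP-EGTA AM and Fluo-4 AM. The hair-cell conditions, 20 µM with 250 µM sulfinpyrazone for 40 min at 37°C, are a starting point to adapt.
2. Rinse three times, image promptly, and reject swollen or blebbing cells.
3. Flash one pole with a 355 nm spot about 5 µm wide.
4. Plot ΔF/F₀ along the cell's axis over time, and fit distance against arrival time.
5. Turn down flashes that produce plateaus, since dye saturation could inflate speed. Report any resulting speed change against amplitude.

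Leave the electrode out and measure both crossing speeds in intact clusters.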